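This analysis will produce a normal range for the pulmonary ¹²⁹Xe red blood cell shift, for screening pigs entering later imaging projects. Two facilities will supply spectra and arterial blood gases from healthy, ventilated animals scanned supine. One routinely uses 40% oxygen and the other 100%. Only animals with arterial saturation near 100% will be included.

Equal saturation does not justify pooling. In pigs, unlike human blood, the shift decreases with oxygenation, and pure oxygen lowers it by about 2 ppm relative to 40%. A pooled range would be too wide and could hide abnormal animals.

Each facility will scan pigs at 40%, 100% and 40% again, confirming that arterial oxygen pressure has returned to baseline before the last scan. If the shift recovers too, we will calibrate it against that pressure. We will publish a separate range for each oxygen setting and screen each animal against the matching one.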